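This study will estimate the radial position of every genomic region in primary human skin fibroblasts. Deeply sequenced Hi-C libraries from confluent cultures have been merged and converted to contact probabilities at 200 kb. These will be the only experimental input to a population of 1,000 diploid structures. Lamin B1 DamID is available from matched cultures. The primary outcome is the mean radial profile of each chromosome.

Hi-C pools ligations from many nuclei, each with different chromosome neighbors. Interchromosomal signal is therefore spread over a vast number of low-probability pairs, which jointly position the chromosomes. A conventional cutoff near 0.01, or even 0.008, removes enough of them to distort radial profiles.

We will therefore use a final interchromosomal cutoff of 0.002, specified apart from the intrachromosomal cutoff. Contacts expected in as few as two structures (1,000 × 0.002) will be deliberately retained.

Contacts will enter in order of decreasing probability, with assignment and coordinate optimization alternated to convergence at each stage. Low violation rates will not end the schedule early. Radial profiles and A/B segregation will be reported as cutoff-dependent if they differ more between the final stages than between independent runs.

Because this cutoff has only idealized simulation behind it, DamID will be withheld for validation. Fibroblast nuclei are flat, so lamina association may be poorly predicted. In that event, a secondary model will include DamID and be validated by imaging.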